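To find out how well silenced chromatin keeps enzymes away from DNA, yeast geneticists switch on a foreign polymerase and measure what it transcribes. Two hours in, the protection is formidable. In cells grown continuously with the inducer it looks feeble, possibly because the polymerase exploits fleeting openings over many generations.

Now take a fly larva. Disable the trafficking protein dynamin in its gut, and fat that cannot be exported piles up within hours. Come back tomorrow and the droplets have dwindled, perhaps because uptake has failed too.

In both cases you start something and walk away, and the system goes on changing until the first effect has largely been erased.

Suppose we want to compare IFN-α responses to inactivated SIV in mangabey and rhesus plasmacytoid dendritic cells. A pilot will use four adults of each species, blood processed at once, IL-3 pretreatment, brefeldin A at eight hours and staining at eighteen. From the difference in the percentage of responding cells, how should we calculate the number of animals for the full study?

Before you calculate anything, look at those first eight hours. Virus is our inducer, and cytokine inside the cell is our fat droplet. Until brefeldin A stops secretion, that cytokine drains away. The species that quits first loses most, so the pilot will exaggerate the gap, and your calculation may call for too few animals. Extra replicates would only make the wrong gap more precise.

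No analogy tells you which species quits first. You have to know that both are strongly induced at two hours, and that mangabeys fade sooner. And unlike the yeast and fly workers, you needn't harvest early, because you can trap the evidence. Add 10 µg/mL brefeldin A at two hours in both species, stain at eighteen, and take your effect size and animal-to-animal variation from that pilot.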